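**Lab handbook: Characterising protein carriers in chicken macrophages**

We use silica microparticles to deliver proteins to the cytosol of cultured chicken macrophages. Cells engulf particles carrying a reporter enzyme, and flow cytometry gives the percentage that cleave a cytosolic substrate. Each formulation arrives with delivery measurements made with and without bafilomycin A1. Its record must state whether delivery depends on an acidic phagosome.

1. **Track acidification throughout delivery**, because even 0.5 µM bafilomycin may leave enough to permit escape. Findings differ between laboratories, so check these macrophages. Use matching pHrodo-labelled particles, exclude external ones by antibody staining on ice, and immediately analyse live, chilled cells, including untreated controls.

2. **Calculate (drug − start)/(vehicle − start)** from the signals, because comparison with vehicle alone hides a remaining rise. Obtaining actual pH requires ionophore calibration in known buffers.

3. **Run vehicle, bafilomycin and ammonium chloride together**, because the base neutralises by another mechanism. Maintain the lowest concentration that flattens the pH signal, and confirm that the reporter still works.

4. **Titrate cargo at constant total protein**, comparing cells with one particle, because similar percentages can conceal substantial delivery differences.

5. **Record only what the pattern supports.** Delivery surviving both verified neutralisations makes acid dispensable within assay sensitivity. Inhibition by both supports a requirement. Inhibition by base alone leaves mild acidity possible but unproven, since it also alters swelling and trafficking. Unchanged delivery with bafilomycin alone supports at most "strong acidification is not required".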